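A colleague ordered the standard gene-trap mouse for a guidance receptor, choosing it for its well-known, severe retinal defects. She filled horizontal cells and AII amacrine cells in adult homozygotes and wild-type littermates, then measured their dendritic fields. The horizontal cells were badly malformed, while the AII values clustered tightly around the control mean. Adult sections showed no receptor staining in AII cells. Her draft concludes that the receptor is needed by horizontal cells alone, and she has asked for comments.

The data support only the statement that no AII defect was detected with this allele. Traps usually retain the coding exons, and a little normal splicing may sustain one cell type while another collapses. Neither the severe horizontal cell phenotype nor the tight AII values exclude that possibility.

The decisive experiment uses a germline deletion. She should cross males carrying a floxed early coding exon to Sox2-Cre females, backcross deletion carriers for about five generations while removing Cre, and intercross the heterozygotes. After confirming protein loss on a western blot with a validated antibody, she should measure both cell types in nulls, heterozygotes, wild types and trap homozygotes of matching age and background.

An AII defect confined to the deletion would overturn her conclusion. Some traps are true nulls, however, so she should also test hers for normally spliced RNA and full-length protein.

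The staining needs its own check, because adult sections can miss transient or dendritic protein. She should image whole AII cells across development using a tagged allele.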